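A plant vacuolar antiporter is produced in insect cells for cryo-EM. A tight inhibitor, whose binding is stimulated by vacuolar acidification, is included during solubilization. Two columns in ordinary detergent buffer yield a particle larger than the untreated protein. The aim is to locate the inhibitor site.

Reporting an inhibitor-bound oligomer could be wrong twice. Final occupancy equals the fraction loaded times the fraction retained, and intact vacuoles predict neither reliably in detergent. Size counts everything attached, including host complexes, so identify the particle by mass spectrometry.

Since binding may not require a gradient, load after purification, when little opportunity for loss remains. Start at 100 µM inhibitor, exceeding the protein concentration, for two hours on ice. Outcomes vary among laboratories, so check pocket density with and without this addition.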